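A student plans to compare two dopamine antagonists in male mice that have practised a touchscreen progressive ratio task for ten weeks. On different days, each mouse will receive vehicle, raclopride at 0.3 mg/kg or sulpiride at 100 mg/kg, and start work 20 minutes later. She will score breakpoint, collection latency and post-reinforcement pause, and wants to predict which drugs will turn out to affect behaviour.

A mouse can move around less while its scores on a trained task stay much the same.

**Question 1. What will her scores suggest, and what will they miss?**

Raclopride will lower breakpoint, whereas sulpiride will leave all three scores without a clear change. Yet both regimens reduce activity. Under sulpiride, expect about 30% fewer beam breaks per minute at each end of the chamber.

**Question 2. How can she reveal the missing effect?**

She should record beams during the task, one 6 cm from the screen and one 3 cm from the magazine. For each mouse, she divides the drug-minus-vehicle difference by the vehicle value and multiplies by 100, treating each beam rate and task score separately. She then compares the average changes with confidence intervals.

**Question 3. What should she conclude if the predictions hold?**

Calling performance spared would require task intervals that exclude a meaningful change. Calling both drugs active needs only the clear falls. She should report that, at these doses and this delay, raclopride reduced breakpoint and activity, while sulpiride reduced activity with no detected task change.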